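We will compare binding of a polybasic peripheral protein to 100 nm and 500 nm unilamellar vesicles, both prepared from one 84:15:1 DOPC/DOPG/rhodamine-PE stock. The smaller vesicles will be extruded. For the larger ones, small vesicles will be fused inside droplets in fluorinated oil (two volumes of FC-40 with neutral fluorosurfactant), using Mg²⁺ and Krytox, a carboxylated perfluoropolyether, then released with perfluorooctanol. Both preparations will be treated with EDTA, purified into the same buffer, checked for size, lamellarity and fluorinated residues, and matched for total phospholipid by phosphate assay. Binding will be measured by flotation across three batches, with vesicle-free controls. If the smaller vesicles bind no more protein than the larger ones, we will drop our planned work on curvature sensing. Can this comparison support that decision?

The decision requires that the two preparations differ in curvature while presenting the same membrane chemistry.

Residual Mg²⁺ would screen DOPG, but EDTA and buffer exchange address that. Retained Krytox would add negative charge, and perfluorooctanol would alter packing, but both are covered by the residue check. With lamellarity confirmed, equal phospholipid gives outer surface areas within roughly 10%. Vesicle-free controls cover protein that floats by itself.

The remaining issue is what the oil phase removes. FC-40 alone is a poor lipid solvent, but Krytox and perfluorooctanol can make it an extractant. Krytox can associate with choline headgroups or bind DOPG through Mg²⁺ bridges, while the alcohol can hydrogen-bond to lipid phosphates. Lipids may therefore be lost unequally to the two volumes of oil or the discarded interface. Only the large vesicles undergo this treatment, so a common stock does not guarantee a common final composition. The phosphate assay cannot distinguish DOPC from DOPG, and a clean residue test says nothing about missing lipid.

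The direction of any change matters. Preferential DOPG loss would weaken binding to the large vesicles and mimic curvature sensing. Preferential DOPC loss would do the reverse. For illustration, losing a third of the DOPC would raise DOPG from 15% to about 21%. Because binding of polybasic proteins often rises steeply with anionic content, that could cancel a real preference for small vesicles and produce exactly the result that ends the project. Neither shift has been measured, and three batches would simply reproduce a systematic bias.

As it stands, the comparison cannot justify dropping the work. The DOPC/DOPG ratio should first be measured in both finished preparations, for example by quantitative lipid mass spectrometry. If it differs, the small vesicles should be extruded from a mixture matching the large ones before flotation is allowed to decide.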